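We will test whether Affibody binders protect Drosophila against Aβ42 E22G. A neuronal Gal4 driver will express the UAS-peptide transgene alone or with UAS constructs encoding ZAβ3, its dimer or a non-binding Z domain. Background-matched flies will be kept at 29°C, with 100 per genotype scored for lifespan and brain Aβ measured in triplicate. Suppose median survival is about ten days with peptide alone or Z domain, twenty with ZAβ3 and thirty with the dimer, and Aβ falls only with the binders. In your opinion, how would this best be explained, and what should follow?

The first thing I'd consider is what the extra transgene does besides making a binder. A second UAS construct can compete for Gal4 and lower peptide expression, which would both extend life and reduce Aβ. Your Z-domain flies carry that same burden, though, and die as early as those with peptide alone, so competition is far too small to explain a doubling or tripling of survival. Likewise, 29°C boosts Gal4 activity and shortens life, but it does so in every genotype.

The binders could also interfere with the Aβ measurement. ZAβ3 buries roughly residues 17–36 and could mask an antibody epitope there, while the parent Z domain binds IgG. The unchanged signal in Z-domain flies argues against the latter mattering, and denaturing extraction with terminal-epitope antibodies largely removes the former. Neither effect could make flies live longer.

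Finally, the dimer construct could simply be expressed better. That might affect the size of its advantage, but the ranking already makes chemical sense. Two ZAβ3 subunits enclose one Aβ molecule, so linking them supplies a preassembled binding site, whereas separate subunits must first find each other and pair.

I would therefore read this as specific protection. The binders capture monomeric Aβ, cover the segments needed for aggregation and prevent toxic assemblies from forming, with the linked dimer doing so more effectively. The fall in Aβ most likely means that peptide kept soluble is more readily cleared. Next, I'd confirm unchanged Aβ mRNA, measure total peptide after guanidine or formic acid extraction with a binder spike-recovery check, and compare binder levels. Brain staining for deposits would test the mechanism, while driver-only and binder-only lifespans would show how complete the rescue is. Inducing the binder after deposits form would then tell you whether it can reverse pathology as well as prevent it.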